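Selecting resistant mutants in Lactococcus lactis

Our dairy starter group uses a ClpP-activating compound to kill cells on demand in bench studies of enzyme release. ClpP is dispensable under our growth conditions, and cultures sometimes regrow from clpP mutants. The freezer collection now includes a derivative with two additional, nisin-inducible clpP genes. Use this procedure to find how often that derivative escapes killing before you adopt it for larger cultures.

Most people first cube the single-copy frequency and predict no escape. However, ClpP is an oligomer, and one copy's assembly-defective product can trap the normal subunits from all the others.

1. Immunoblot parent and derivative with neither additive, nisin alone, compound alone, and both. Expression during treatment is what counts, because an induced native gene may overwhelm the inserts.
2. Plate 10⁷ to 10⁸ cells from independent cultures of each strain, budgeting for equal frequencies. Greater susceptibility does not demonstrate rarer escape.
3. Measure survivors' minimal inhibitory concentrations over a wide range, using inocula far below 1/frequency to exclude further mutants. High values suggest the most expressed copy, and intermediate values suggest weaker ones.
4. Sequence each copy and promoter individually, since one hit can suffice. Save genome sequencing for isolates with none.
5. Test dominance by adding one to four parts purified mutant protein to one part wild type, with an unrelated protein as a control. Confirm mixing with distinct tags on native-gel immunoblots.
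6. Redesign if escape is unchanged, because larger cultures will only contain more mutants.

The evidence is narrow and comes from Bacillus, so let step 2 decide.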